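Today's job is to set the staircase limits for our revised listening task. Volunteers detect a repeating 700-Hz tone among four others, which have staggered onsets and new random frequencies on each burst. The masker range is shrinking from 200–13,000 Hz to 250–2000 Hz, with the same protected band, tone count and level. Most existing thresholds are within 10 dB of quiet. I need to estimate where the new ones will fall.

Those near-quiet thresholds tell me that listeners easily segregate the signal, an advantage they may lose once every random tone falls within three octaves around it. Density predicts about 4 dB but ignores that loss. I will allow roughly 20 dB more in starting levels and limits, within safe output.

Since that figure is loosely established, I will measure a reference with identical count, level and timing, placing tones within a third of an octave of 700 Hz. That becomes my estimate, which I will check by interleaving both ranges.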